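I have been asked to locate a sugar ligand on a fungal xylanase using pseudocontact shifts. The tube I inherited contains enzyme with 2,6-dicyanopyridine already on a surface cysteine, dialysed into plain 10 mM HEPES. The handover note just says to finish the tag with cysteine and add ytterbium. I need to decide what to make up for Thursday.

I should use **0.5 M cysteine together with 300 mM NaCl**, in 50 mM Tris-HCl and 10 mM TCEP at pH 7.5, giving 50 µM enzyme 30 minutes at 25 °C.

My instinct from other cyanopyridines would be 10 mM overnight, but this condensation is too sluggish. In the dialysis buffer I would expect no reaction, and salting it would probably get me only one nitrile. I need both.

Since the salt dependence may differ for this enzyme, I will verify a further 208 Da by intact mass before desalting.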